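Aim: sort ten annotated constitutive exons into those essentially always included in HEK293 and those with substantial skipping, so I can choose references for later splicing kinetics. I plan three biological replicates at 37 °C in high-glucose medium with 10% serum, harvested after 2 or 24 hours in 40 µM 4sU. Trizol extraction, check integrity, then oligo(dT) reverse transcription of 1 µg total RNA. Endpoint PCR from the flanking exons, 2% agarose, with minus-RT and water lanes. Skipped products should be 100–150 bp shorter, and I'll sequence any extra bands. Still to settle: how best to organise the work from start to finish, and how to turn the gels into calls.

I first considered whether 4sU could itself cause skipping, since it can alter pairing and protein binding at U-rich splice signals. At 40 µM, though, it should replace only a few percent of uridines at most, as a rough estimate, and constitutive exons generally have robust splice sites. Substantial induced skipping is unlikely. Your 2-hour samples also contain mostly pre-existing mRNA, so they provide a near-baseline comparison for 24 hours.

The other consideration is that band intensity only approximates splicing frequency. PCR favours the shorter product, while nonsense-mediated decay can deplete a frameshifted one. Either could move a borderline exon, but substantial skipping will usually still leave a visible band. Check the reading frames, and treat faint out-of-frame products cautiously.

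Your plan suits this coarse sorting. Start by designing primers for included products of roughly 300–450 bp, and pilot the cycle number to stay below plateau, probably around 25–30 cycles. Seed three independent cultures so that both labelling periods end together at similar confluence. Extract each replicate's samples together, check integrity, treat with DNase and reverse transcribe with one master mix. Run each exon's six samples on one gel with a ladder, minus-RT and water lanes. Sequence extra bands, remembering that a slow one may be a heteroduplex.

From unsaturated images, subtract background and divide each band's intensity by its length. Inclusion is then the included value divided by the sum of included and skipped values. Fix thresholds beforehand: I would call at least 95% in every sample essentially always included, reproducibly below 90% with a confirmed junction substantial skipping, and anything else borderline. Expect most exons to give one band at both times, and choose your references from those, favouring strong, clean products and in-frame exons. For an out-of-frame finalist, a brief cycloheximide treatment will check for hidden skipping.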